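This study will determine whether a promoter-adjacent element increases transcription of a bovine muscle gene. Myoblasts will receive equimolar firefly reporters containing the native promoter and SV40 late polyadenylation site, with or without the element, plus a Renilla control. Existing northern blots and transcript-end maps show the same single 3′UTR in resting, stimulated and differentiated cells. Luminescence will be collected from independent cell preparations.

Reporter signal is produced by transcription followed by cleavage and polyadenylation. Because SV40 processing is nearly complete, it can obscure enhancers that assist a weak proximal site in genes with several 3′UTRs. Our target uses one end under all conditions examined, so the conventional two-construct comparison answers our question. We will calculate firefly/Renilla per well, divide the element mean by the promoter-only mean within each preparation, and report the geometric mean ratio and its confidence interval as the transcriptional effect.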